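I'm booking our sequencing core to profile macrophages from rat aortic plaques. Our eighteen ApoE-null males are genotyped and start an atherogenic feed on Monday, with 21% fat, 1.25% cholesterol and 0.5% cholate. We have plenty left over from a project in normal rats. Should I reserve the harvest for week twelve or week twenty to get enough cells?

You may have no rats left on either date. Although normal rats manage months on that feed, it can wipe out ApoE-null animals inside a fortnight, without warning and seemingly by flooding their lungs.

Cancel Monday's switch and stay on chow. If you need larger plaques, try something milder, such as a cholate-free Western diet, in a few nulls for four weeks or longer. Inspect them at least twice daily, euthanizing any that struggle to breathe. Reports differ between labs, so book sequencing only after checking survival in your colony.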